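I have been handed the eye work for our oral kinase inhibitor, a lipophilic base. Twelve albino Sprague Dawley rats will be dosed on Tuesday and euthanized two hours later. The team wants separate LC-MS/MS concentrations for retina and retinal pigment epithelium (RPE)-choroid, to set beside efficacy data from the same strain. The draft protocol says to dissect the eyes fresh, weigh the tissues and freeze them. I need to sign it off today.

My first question is whether a little RPE stuck to the retina could distort its concentration. Measured/true = 1 + f(R − 1), where f is the contaminating mass fraction and R is the RPE-choroid/retina concentration ratio. In a pigmented eye, melanin can hold so much of a lipophilic base that R reaches 100, and then 1% carryover doubles the answer. That is when I would firm the globe in formalin for 90 minutes before separating the layers.

These rats are albino, though, so there is no melanin to build that reservoir. Even if R were 3, the same carryover would add only 2%. Fixing would gain me little, and in albino eyes it could lower the measured concentrations by a third to a half.

The draft stands. I will open each fresh eye at the limbus, remove the anterior tissues, lens and vitreous, lift off the retina, and peel the RPE-choroid from the sclera. Each tissue gets weighed and frozen separately, and my report will name the strain. I am signing it off.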